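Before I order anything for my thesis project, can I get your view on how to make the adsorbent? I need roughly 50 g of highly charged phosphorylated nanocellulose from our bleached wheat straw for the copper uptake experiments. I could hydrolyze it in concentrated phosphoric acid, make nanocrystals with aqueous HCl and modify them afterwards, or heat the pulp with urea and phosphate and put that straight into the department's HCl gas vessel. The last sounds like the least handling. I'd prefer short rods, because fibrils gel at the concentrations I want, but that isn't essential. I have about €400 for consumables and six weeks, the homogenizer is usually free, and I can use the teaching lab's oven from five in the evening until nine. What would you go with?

I'd use urea and phosphate followed by HCl gas, but wash the pulp in between. Unwashed, undercured pulp blackens almost instantly and irreversibly in the gas, even if it looks dry and white, apparently because of leftover urea or its breakdown products. Skipping the wash means curing until the mass levels off, roughly two to three days at 105 °C, far beyond your oven slot. Washing should avoid this, and also removes salts that take up acid. This should give highly charged short rods well within your budget.

Start with 5 g of pulp. Per gram, use about 0.45 g of ammonium dihydrogen phosphate and 1.2 g of urea in enough water to wet it evenly. Air-dry it overnight in thin layers so that the oven work fits your four hours. Finish drying at 105 °C, then cure at 150 °C, comparing 20, 40 and 60 minutes. Check that the oven has extraction, since ammonia comes off. Wash to low, steady conductivity and aim for at least 1,500 mmol/kg by conductometric titration.

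Air-dry the pulp, leaving the few percent moisture that hydrolysis needs, and have the vessel's trained operator expose a pinch first. If it blackens, wash the rest again and retest. Otherwise, try an overnight exposure at room temperature. Wash out the acid, adjust to about pH 9 with NaOH, and homogenize at 1% for three to five passes. Recheck the charge and confirm rods by AFM or TEM.

Allow two weeks for trials and two to process 80 to 100 g of pulp, leaving two for copper uptake. Keep the layers equally thin as you scale up. Book the vessel now, and order 500 g each of urea and phosphate, plus NaOH and titrants.

If the vessel is unavailable or the trials stall, homogenize the washed, neutralized pulp directly into fibrils. They bind copper well, though you would have to work more dilute. Aqueous HCl followed by modification is worthwhile only if rods become essential and you have no gas access, since it adds centrifuging and risks aggregation during curing. I'd skip concentrated phosphoric acid, which usually gives little charge.

Run the uptake tests at pH 4 to 5 with an adsorbent-free blank, so that copper precipitation isn't mistaken for adsorption.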